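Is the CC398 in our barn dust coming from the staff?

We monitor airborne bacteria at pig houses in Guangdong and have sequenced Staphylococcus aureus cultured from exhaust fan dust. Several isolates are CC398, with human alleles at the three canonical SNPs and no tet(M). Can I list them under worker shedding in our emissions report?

Not on that evidence. China has an animal-adapted CC398 lineage, including pig MRSA, that sits outside the classic livestock clade and reads as human in your assay. Put your isolates in a recombination-masked core-genome tree with international references, local human isolates and, above all, Chinese animal genomes, including methicillin-susceptible ones. Call them regional livestock if they group firmly with the animals and lack a complete immune evasion cluster (scn, chp, sak). Check tet(L) for support, since missing tet(M) settles nothing. Even then, you have shown ancestry, which cannot prove who shed them.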